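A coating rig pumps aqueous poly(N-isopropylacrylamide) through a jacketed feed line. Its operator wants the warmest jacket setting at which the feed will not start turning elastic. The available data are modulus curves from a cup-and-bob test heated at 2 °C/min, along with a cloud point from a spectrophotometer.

At heating rate β, the liquid follows the heater with delay a, and the sensor with delay b. Their temperatures fall short by βa and βb, so displayed onset ≈ true onset + β(a − b). If b exceeds a, fast ramps read low. Repeat with fresh feed at decreasing rates, toward 0.2 °C/min, to reveal the sign and reach a constant onset. Keep the jacket below that G′ upturn, since pre-gel elasticity can precede gelation and clouding. This lag model is unconfirmed and observations are mixed, so check against a submerged thermocouple.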